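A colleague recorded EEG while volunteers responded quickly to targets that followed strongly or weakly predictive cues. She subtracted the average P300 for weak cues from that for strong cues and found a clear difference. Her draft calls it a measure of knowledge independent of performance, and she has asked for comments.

That claim needs two checks, because even informed volunteers may show the enhancement only when they use the cue to prepare. Within each volunteer, pair strong-cue and weak-cue trials with response times within 5, 10 and then 15 ms, and recompute the difference. Next, using strong cues alone, subtract the P300 of the slowest third of trials from that of the fastest third. If matching removes the effect and speed recreates it, describe it as cue use and test knowledge separately. Evidence across laboratories is mixed, so let these checks decide.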